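Does a tool reach every cell that it's aimed at? Mix four plasmids and deliver them to cultured cells, and you might think that they would act as a set. Yet many cells expressing one fail to show all the others. Nobody knows why, and a single marker overcounts the complete cells.

Or inject a little tracer to mark the young mouse cortical neurons that project to lower brain regions. The earliest-born group is missed. Call everything unlabelled a forebrain-projecting neuron, and you misfile that group, which can reverse the apparent order of birth.

The mechanisms needn't be related. In both, assumed coverage exceeds real coverage.

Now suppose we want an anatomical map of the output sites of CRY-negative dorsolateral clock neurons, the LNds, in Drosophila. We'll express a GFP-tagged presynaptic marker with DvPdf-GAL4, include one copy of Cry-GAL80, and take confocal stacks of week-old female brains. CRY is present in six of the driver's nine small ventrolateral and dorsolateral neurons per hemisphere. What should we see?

It's tempting to answer three cells. But GAL80, like our plasmids, may be supplied without taking effect, and, like our tracer, may miss an entire subtype. Its terminals would then be drawn onto the LND map.

Analogy can't tell you which subtype; that has to be observed. With this pairing, expect about seven of the nine. The fifth small ventrolateral neuron and the CRY-positive LNd go dark, and the CRY-negative LNds apparently stay. So do the four PDF-positive small ventrolateral neurons, CRY notwithstanding, probably because they make too little GAL80 for their GAL4. Co-stain for PDF, compare siblings lacking GAL80, and inspect the dorsal projection. For a clean map, add Pdf-GAL80 and image again before assigning any terminals.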